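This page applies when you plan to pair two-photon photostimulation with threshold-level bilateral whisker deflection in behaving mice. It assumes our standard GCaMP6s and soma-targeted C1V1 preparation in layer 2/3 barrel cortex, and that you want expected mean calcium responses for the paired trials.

1. Group light-activated targets by side preference, because pooling hides a difference. Contralateral-preferring targets sum light and touch fully on average, while the others fall roughly 0.1 ΔF/F short.
2. Interleave light-only (P), whisker-only (S), paired (C) and blank trials in a pilot, to check each group's gap, D = P + S − C.
3. Reduce untargeted, whisker-responsive neighbours by about a fifth, since photostimulation suppresses them.
4. If the pilot agrees, start with P + S for well-driven contralateral targets, which a blanket discount would underestimate, and P + S − D for the remaining targets.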